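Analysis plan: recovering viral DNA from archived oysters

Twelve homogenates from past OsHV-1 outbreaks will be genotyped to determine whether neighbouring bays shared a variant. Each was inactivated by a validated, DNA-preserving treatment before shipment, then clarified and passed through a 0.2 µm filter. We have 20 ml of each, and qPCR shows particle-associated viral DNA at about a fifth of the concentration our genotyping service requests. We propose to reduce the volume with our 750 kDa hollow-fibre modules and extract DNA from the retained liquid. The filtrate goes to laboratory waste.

The 750 kDa modules will be used as proposed. Their incomplete retention of OsHV-1 matters when live virus is present and the permeate must be noninfectious, since the few percent that pass can remain lethal on injection. Our material is already inactivated, and only the retentate will be analysed. Passage on that scale would be a minor loss of yield, so it calls for neither a tighter membrane nor an oyster survival assay.

1. We will record the volume of each homogenate and set aside a small aliquot as its feed reference.
2. Each module will be flushed according to the manufacturer's instructions. A virus-free seawater blank will be processed before each sample to reveal any carryover of DNA.
3. Each sample will be concentrated from 20 ml to about 2 ml. We will drain the tubing into the retentate and record the final volume.
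4. DNA will be extracted from feed, retentate and blank by the same procedure, then quantified by qPCR. A diluted retentate extract will be included to check for inhibition.
5. Recovery will be calculated as (retentate concentration × retentate volume)/(feed concentration × feed volume). With a tenfold volume reduction, recovery of one half is enough to reach the required fivefold increase.
6. Extracts that meet the service's threshold and have negative blanks will be submitted. If a sample falls short, we will check for inhibition and handling losses, then concentrate its DNA further.
7. Genotypes will be compared by bay and outbreak year, with failed calls recorded as missing.

Storage and inactivation may affect how well particles are recovered, so we will complete steps 1 to 5 on one sample before committing the others. Provided its yield is adequate, the remaining samples will follow unchanged. Moving to 500 kDa would offer little extra DNA and would probably retain more host contaminants.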